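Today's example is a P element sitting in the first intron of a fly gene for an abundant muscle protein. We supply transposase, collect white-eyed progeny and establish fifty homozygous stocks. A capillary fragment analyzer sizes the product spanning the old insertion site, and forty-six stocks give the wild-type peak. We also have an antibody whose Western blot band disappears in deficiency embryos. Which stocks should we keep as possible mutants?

Most people keep the four unusual stocks, but even perfect sizing says nothing about DNA outside the primers. A line with complete excision and intact exons can lack protein. The evidence is one Minos allele, so check your own collection by blotting all fifty, with positive, null and loading controls. Cross those with reproducibly reduced protein to a deficiency. If they fail to complement, sequence the entire locus, including introns, against the parental chromosome. A wild-type peak alone never justifies discarding a stock or adopting it as your control.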